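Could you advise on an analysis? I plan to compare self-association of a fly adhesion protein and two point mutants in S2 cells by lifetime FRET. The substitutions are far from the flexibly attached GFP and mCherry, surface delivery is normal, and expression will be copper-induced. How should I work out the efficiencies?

Be careful about what you supply as a given, because calculations hide a false input by adjusting their output. In crystallography, calling a manganese ion zinc just produces a lower occupancy or a more mobile-looking atom, and refinement carries on.

Your given is the donor's lifetime without acceptor. Borrow it from wild type, and a mutant with a longer baseline will appear to have lost contacts, while one with a shorter baseline will appear to have gained them.

For unknown reasons, a distant substitution in an otherwise normal receptor can change that baseline enough to cancel the entire FRET signal. I can't say whether your protein does this, so give all three versions their own donor-only wells every session. Image them exactly like the matching donor-plus-acceptor wells, and compute 1 − τDA/τD within each pair, using amplitude-weighted lifetimes.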